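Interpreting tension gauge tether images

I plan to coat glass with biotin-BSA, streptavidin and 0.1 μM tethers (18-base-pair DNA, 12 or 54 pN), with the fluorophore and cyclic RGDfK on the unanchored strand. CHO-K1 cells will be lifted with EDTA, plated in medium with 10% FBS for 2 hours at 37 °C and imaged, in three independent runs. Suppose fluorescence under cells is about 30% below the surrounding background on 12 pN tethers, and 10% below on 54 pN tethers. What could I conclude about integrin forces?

Your labelling puts the dye on the strand that leaves when the duplex ruptures, so pulling should darken the surface. The question is whether anything else differs between the glass under a cell and the glass beside it.

Nucleases are the main candidate. Serum DNase can remove tethers over 2 hours at 37 °C, but it reaches the exposed background at least as well as the covered area, so it would tend to shrink your contrast. Cell-surface nucleases could create dark patches. However, both tethers have essentially the same duplex and differ in anchor position, so cleavage should be similar. To explain your result it would have to be three times greater on 12 pN tethers, where cells usually make poorer contact. That is unlikely, though a shared force-independent loss could contribute to the smaller 10% signal. A tether lacking RGD, mixed with unlabelled adhesive tethers, would measure it.

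The cells also differ between surfaces. CHO-K1 cells tend to stay round on 12 pN tethers and spread on 54 pN tethers, so the percentages describe different footprints and mechanical states, accumulated over the whole incubation. Serum proteins may supply some extra adhesion too. This prevents reading the numbers as a force distribution, but it does not explain away the preferential loss of the weaker tether.

You could reasonably conclude that integrins pull hard enough to rupture many nominal 12 pN tethers, and that 54 pN tethers rupture much less readily. The 10% loss is consistent with some bonds reaching the higher threshold, particularly if it forms streaks at focal adhesions and exceeds the RGD-free control. The percentages are net fractions of tethers removed, not fractions of integrins above each force, and the thresholds themselves depend on how fast and how long the load is applied.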